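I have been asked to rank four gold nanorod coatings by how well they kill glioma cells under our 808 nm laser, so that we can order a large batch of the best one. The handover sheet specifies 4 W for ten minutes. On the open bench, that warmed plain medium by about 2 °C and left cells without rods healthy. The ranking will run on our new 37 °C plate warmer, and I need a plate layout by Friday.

Before drawing a layout, I should assume that 4 W will now kill cells by itself, which could make all four coatings look excellent. Adding 2 °C to 37 °C suggests a trivial thermal dose, but the cells may run hotter than the medium, and damage begins around 41–45 °C. Tolerated power could fall three- to fivefold, to around 1 W. That estimate rests on little evidence, so I need my own curve.

My first plates will hold rod-free cells at 0, 0.4, 0.8, 1.2, 1.6 and 2 W for ten minutes, on the warmer, with the final plate type and volume. Starting at a third of the old power could miss every safe setting.

At 24 hours I will divide blank-corrected metabolic signal by that of equally warmed, unirradiated wells, count cells and stain for death. I will pick a power below the first decline that keeps 90% viability across three experiments.

Then I can rank the coatings at a separately confirmed nontoxic concentration, washing off unbound rods and including untreated, laser-only and rod-only wells.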